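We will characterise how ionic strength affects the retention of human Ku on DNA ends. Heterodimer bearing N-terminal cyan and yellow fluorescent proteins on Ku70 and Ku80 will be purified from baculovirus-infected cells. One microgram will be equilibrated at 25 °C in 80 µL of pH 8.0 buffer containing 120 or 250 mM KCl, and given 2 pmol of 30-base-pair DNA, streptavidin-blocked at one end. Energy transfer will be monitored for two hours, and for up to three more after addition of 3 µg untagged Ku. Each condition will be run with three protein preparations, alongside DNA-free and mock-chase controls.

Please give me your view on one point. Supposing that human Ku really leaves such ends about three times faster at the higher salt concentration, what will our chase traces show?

Provided DNA binding gives a measurable change in energy transfer, both chase traces should relax towards the DNA-free level, and the 250 mM KCl trace should do so with about one third of the half-time seen at 120 mM. Mock-chase traces should stay near the bound level.

The point most worth weighing is whether the chase is large enough, since tagged Ku that rebinds could disguise dissociation. Roughly, 1 µg of tagged heterodimer is 5 pmol, and 3 µg of untagged Ku is 20 pmol, competing for 2 pmol of accessible ends. Assuming similar binding by the two forms, tagged Ku will still hold about a fifth of the occupied sites at equilibrium. The traces will therefore lose about 80% of the DNA-dependent signal and level off short of the DNA-free control. With free Ku in excess, vacated ends refill quickly and exchange is limited by departure. Rebinding shifts the fitted rate by only around 10%, and does so similarly at both salt concentrations, leaving the ratio intact.

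Tagged Ku at roughly 60 nM should occupy most of the 25 nM ends in either buffer, given its high affinity. Any salt effect on the fluorophores changes the signal's level or amplitude, which the matched controls account for. Fit each decay with a free plateau, and the rate constants from the three preparations should show an approximately threefold increase at the higher salt.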